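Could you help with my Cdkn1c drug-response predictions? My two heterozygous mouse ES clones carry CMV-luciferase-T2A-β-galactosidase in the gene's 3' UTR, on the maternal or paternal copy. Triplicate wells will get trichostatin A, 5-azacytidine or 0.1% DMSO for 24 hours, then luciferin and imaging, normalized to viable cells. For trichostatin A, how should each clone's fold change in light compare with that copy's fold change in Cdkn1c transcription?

I first need to ask what drives the luciferase. As described, the cassette has its own CMV promoter, so it makes its own transcript. Sitting in the 3' UTR doesn't couple its translation to Cdkn1c, and the T2A only links luciferase to β-galactosidase.

Could CMV still follow the surrounding imprint? It might partly, giving a dimmer paternal clone. But to track fold changes, it would need little drug response of its own, and that is unlikely. CMV is often silenced in mouse ES cells and strongly reactivated by histone deacetylase inhibitors. That effect could easily match or exceed the gene's response. Normalizing to viable cells won't remove it.

So I expect trichostatin A to raise light in both clones, roughly severalfold or more, with no dependable relationship to either copy's transcription. Light will probably overstate induction of the already active maternal copy, while the paternal clone could brighten even if its Cdkn1c stays silent. I would measure allele-specific Cdkn1c RNA, ideally nascent transcripts in untargeted hybrid cells with distinguishing SNPs. For imaging, I would rebuild the reporter without CMV, fusing T2A-luciferase in frame before the stop codon.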